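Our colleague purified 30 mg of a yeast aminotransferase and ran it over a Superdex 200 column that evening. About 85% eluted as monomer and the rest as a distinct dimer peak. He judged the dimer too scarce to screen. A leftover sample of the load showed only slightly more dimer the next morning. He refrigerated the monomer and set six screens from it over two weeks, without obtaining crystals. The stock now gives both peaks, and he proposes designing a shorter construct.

**Review**

A new construct is premature, because isolated dimer has never been screened. The slight overnight rise could have been the start of a climb lasting days, after which dimer might exceed monomer. His later trays also probably received mixtures. Exchange slow enough to give distinct peaks allows each form to be tested, but only soon after elution. One form alone may crystallize, so recombining the pools would not complete the test.

He should repeat the preparation and hold back 10 to 15 mg at 4 °C, at several mg/mL if soluble, since dilution pushes it toward monomer. The balance should be fractionated, with valley fractions rejected, each pool plated at once, and spare protein flash-frozen in small aliquots.

The held material needs an analytical run every day for at least three days, at unchanged concentration and injection volume. He should track dimer area as a share of the two peak areas together and fractionate when that share stops rising. Increasing void material or shrinking recovery means stopping sooner, and a ratio that stays flat means ageing is unnecessary. Reducing and nonreducing gels will check for proteolysis and a disulfide-linked dimer.

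Most importantly, the plates must be ready before this second separation. Both species should be concentrated and dispensed immediately into the same six screens, at equal mass concentration and temperature.

Samples of each pool should go back on the column after one and three days. If they regenerate each other, subsequent trays require freshly separated or promptly frozen protein, with a thawed aliquot verified by size exclusion. Each tray's record should state the species and time since elution. A hit that fails to repeat calls for fresh protein before new conditions, and trays should be kept for months in case better forms emerge.

Success is not assured, as the approach draws on qualitative evidence from one protein. His time course and side-by-side screens will show whether it suits this enzyme.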